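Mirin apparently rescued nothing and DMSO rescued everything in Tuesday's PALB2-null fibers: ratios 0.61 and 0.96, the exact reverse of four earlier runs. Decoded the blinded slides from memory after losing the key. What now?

You most likely swapped the two labels when decoding, since a clean reversal of four earlier runs is exactly what that would produce. But you can't swap them back because the result looks wrong, as that would use the expected answer to identify the samples. Unless you can recover the key independently, exclude Tuesday's run and repeat it.

Spend half an hour looking for a real record, such as a phone photo, spreadsheet version history, coded tubes, writing under the slide tape or notes kept by whoever blinded them. If you have leftover cells or unstained spreads with their original labels, have someone recode those and score them. That is the quickest way to distinguish a decoding error from a swap at the bench.

If verified samples still come out reversed, the next suspect is that the mirin and DMSO tubes or dishes were switched during treatment. Dead mirin wouldn't explain it, because both ratios would then be low.

For the repeat, use a fresh mirin aliquot at your usual dose (typically 50 µM), matched DMSO and the same stalling conditions. Include PALB2-proficient cells and an unstalled sample, both of which should sit near 1, and spread spare slides. Only if the reversal recurs with a secure key would I take it seriously, starting with new stocks of both reagents and a check of the cell line.

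Keep Tuesday's data and record it as "excluded because the blinding key was lost and sample identity could not be verified," a reason that would apply even if the numbers had looked right. Your four earlier runs stand. Next time, have a colleague code the slides, photograph the key and hold it until your measurements are saved.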